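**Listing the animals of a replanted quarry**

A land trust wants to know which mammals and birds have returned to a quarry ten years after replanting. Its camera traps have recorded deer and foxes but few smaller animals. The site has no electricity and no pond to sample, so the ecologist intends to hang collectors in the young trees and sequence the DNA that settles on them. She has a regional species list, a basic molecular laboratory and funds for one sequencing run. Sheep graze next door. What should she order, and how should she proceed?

She should order dry sterile cotton gauze and the DNeasy Blood & Tissue kit, treating the two as a single decision. A tacky surface seems the natural way to catch dust, but an animal is detected only if its DNA also extracts and amplifies. Paraffin gauze may give only about half as many taxa, possibly because the grease interferes with those steps. Cotton can lose nearly all its advantage with Zymo Quick-DNA, and the bead-beating kits PowerSoil Pro and MagMAX tend to do worse still. Adhesive PCR plate seals give off-target bands that persist across kits and primers.

The procedure has five steps.

1. Fix gauze squares about 7.5 cm across to decontaminated steel rings. Prepare more than twelve, since a handful will miss many species.
2. Hang them from branches where both settling and windblown particles can reach them. Retrieve them after two days and store them at −20°C.
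3. Extract each square whole to minimize handling. Lyse for one hour without bead beating, then elute twice with 50 µL, waiting five minutes before the first spin.
4. Amplify with a general vertebrate primer pair and, separately, a mammal pair with a human blocker, because each finds animals the other misses. Begin at 40 cycles, adjust until the bands are clean and correctly sized, and pool triplicate reactions for sequencing.
5. Count wild taxa per collector and plot cumulative taxa against collector number. Add collectors while that curve rises.

The sheep belong in a separate tally, since even a poor workflow can detect livestock. Total DNA concentration is no guide to richness either, and an undetected species may still live in the quarry.

The evidence for this pairing is limited, and collector area and mounting may explain part of its advantage. For a climate unlike that of an Australian wetland, or for non-vertebrate targets, first hang equal-sized collectors side by side and allocate extraction methods at random.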